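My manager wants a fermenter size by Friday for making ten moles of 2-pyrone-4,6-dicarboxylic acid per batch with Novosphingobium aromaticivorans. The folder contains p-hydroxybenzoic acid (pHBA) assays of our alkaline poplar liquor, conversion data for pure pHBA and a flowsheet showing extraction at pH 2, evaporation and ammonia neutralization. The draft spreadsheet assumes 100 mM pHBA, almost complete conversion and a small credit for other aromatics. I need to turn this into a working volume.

Volume depends on usable substrate concentration, and that depends on the feed's cations. I cannot borrow the pure-substrate figure. The flowsheet's oil probably includes other acids and can need around four ammonium ions per pHBA. Inhibition would outweigh the aromatic credit, so I am deleting it.

My approximate pHBA ceiling is 100 mM divided by (R + a). R is the feed's molar ammonium-to-pHBA ratio, and a is the net ammonium per pHBA from pH control, provisionally 0.6. With R near 4, I get about 20 mM, so ten moles needs about 500 L even at full conversion.

I will propose ethyl acetate extraction at pH 5.5, followed by transfer into plain water, concentration and only then ammonia. That should bring R near 1. Because biomass feeds beyond about 50 mM are unproven, I will assume 45 mM overall, fed in increments below 20 mM. That needs at least 220 L or so, plus considerable capacity for evaporating water.

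The basis is slender, so we must measure R, a, recovery and yield at the bench before ordering anything.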